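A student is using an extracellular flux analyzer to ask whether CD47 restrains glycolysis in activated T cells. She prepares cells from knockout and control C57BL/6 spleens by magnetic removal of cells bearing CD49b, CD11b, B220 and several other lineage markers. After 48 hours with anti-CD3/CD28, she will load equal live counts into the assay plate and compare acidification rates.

**Question 1. Why might equal counts give an unfair comparison?**

Immature NK cells without CD49b, CD11b or B220 survive the depletion, and knockout spleens supply more of them. They also multiply in stimulated cultures, especially when they lack CD47. The analyzer sums the whole well, so missing T cells can lower the rate while growing NK cells can raise it.

**Question 2. What should she measure, and when?**

She should Fc-block and stain every preparation for viability, CD3, CD4, CD8 and NK1.1, both after isolation and on assay day. Using whole spleen to set the gate, she compares CD3−CD4−CD8−NK1.1+ cells as a percentage of live singlets. DX5 would miss them. After activation dims CD3, she identifies T cells as NK1.1-negative and CD4+ or CD8+.

**Question 3. Is it enough to divide her seeding target by the CD3+ fraction?**

No. That matches starting T-cell numbers, but the NK cells still produce acid. If carryover differs, she should sort CD4+ and CD8+ cells from both genotypes, recheck purity and repeat the assay. Neither the bias nor this remedy is well characterized, so she must see whether her difference persists.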